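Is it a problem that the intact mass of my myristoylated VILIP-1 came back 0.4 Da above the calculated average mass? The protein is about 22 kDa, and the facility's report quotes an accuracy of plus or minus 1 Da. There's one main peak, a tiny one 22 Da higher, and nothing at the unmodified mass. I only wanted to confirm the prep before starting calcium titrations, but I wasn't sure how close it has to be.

No, that's a good match. A difference of 0.4 Da on a 22 kDa protein is about 18 ppm and comfortably inside the facility's stated accuracy. Myristoylation adds about 210 Da, so with nothing at the unmodified mass, your prep looks essentially fully modified. The tiny peak 22 Da higher is almost certainly a sodium adduct, which is routine in electrospray. You can go ahead with the titrations.

The main thing to get right now is the calcium-free starting state, which a denaturing mass measurement doesn't report on.

- Remove bound calcium with 1 to 2 mM EGTA, then exchange thoroughly into Chelex-treated buffer, since leftover chelator distorts a direct titration. Use plastic containers, because glass can leach calcium.
- A reasonable starting buffer is 20 mM HEPES at pH 7.4, 100 mM KCl and 0.5 to 1 mM TCEP. The reductant matters because VILIP-1 can form disulfide-linked dimers.
- Decide whether to include magnesium, which can shift the apparent calcium affinity. About 1 mM approximates cellular conditions, and it should go in after the Chelex step.
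- Spin the protein just before use and measure its concentration by absorbance at 280 nm, as errors there carry straight into the stoichiometry.

For ITC, I'd start with 30 to 50 micromolar protein and about 1 mM calcium chloride made up in the final dialysis buffer, with a calcium-into-buffer run as the blank. If protein is limited, tryptophan fluorescence needs only a few micromolar, and is best done with calcium/EGTA mixtures at carefully controlled pH to set the free calcium.

Try a small aliquot at your highest calcium concentration first. Calcium exposes the myristoyl group, so it's worth checking that the solution stays clear before committing a full sample.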